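When treating transfected cells with the PIKfyve inhibitor YM201636, it is natural to add the drug to the dish or simply swap the old medium for drug medium. However, YM201636 can precipitate easily in the presence of various transfection reagents. This is an informal bench observation, so it is less certain than a controlled result.

Leftover transfection reagent is a likely but unproven explanation, and the drug might instead be poorly soluble at micromolar doses on its own. How the reagents would lower its solubility is unknown.

Any drug that precipitates is lost from the dissolved dose, and merely seeing vacuoles does not rule out that loss. In HeLa cells, as little as 100 nM for four hours causes mild accumulation of APP-GFP in vacuoles, and the effect grows with dose and time. That is one fortieth of the 4 µM that, over four hours, nearly eliminates vesicles labelled by the PI(3,5)P2 probe ML1Nx2. A dish given a micromolar dose could therefore lose most of its drug and still respond.

Washing before dosing is a procedure that works in transfected HeLa cells, although it isn't established that three washes do better than one medium change.

1. Dilute YM201636 into fresh medium that has not contacted transfection reagent.
2. Remove the old medium and wash the cells **at least three times with complete medium**, treating controls identically.
3. Add the drug medium, and look for precipitate under the microscope before interpreting the response.

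To check delivery, give the same drug medium to identically washed mock-transfected and untransfected cells, and count vacuoles early, before the response saturates. Include a mock-transfected vehicle well so that you do not mistake reagent particles for drug. Precipitate in the untransfected well points to the stock, dilution or dose, which washing cannot fix.

The warning covers more than one transfection reagent, but which ones are affected isn't established, so don't assume that Lipofectamine 2000, Interferin or any other is exempt. Nor should you assume that waiting a day after transfection or lowering the dose removes the risk. The same washes are a reasonable starting point in other cell lines, where sensitivity to the drug may differ.

In experiments that use no transfection reagent, there is none to wash off and cells can be dosed as usual. For cells exposed to transfection reagent, wash at least three times with complete medium before adding YM201636.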